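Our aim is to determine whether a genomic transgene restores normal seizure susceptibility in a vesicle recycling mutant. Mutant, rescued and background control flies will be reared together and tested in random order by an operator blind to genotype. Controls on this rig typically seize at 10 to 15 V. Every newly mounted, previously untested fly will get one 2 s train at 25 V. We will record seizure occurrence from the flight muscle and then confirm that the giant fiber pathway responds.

The primary outcome will be the proportion of working preparations that seize. With recycling mutants, apparent resistance deserves caution if weaker trains preceded the decisive one, since these may suppress seizures for minutes and affect genotypes differently. In this protocol, the 25 V train is the first and only one an animal experiences. That source of protection is absent, and the standard comparison on one schedule is appropriate.

Flies without a giant fiber response will be counted as technical failures and listed by group. For the remainder, we will give each proportion with its exact 95% interval. Two-sided Fisher's exact tests will compare mutant with control and rescued with mutant, with Holm's correction for the two tests.

Fewer seizures in mutants will indicate lower susceptibility at 25 V, and a return toward the control proportion with the transgene will support rescue. We will judge its completeness from the confidence interval for the rescued-minus-control difference. Because only one voltage is used, we will make no numerical estimate of threshold.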